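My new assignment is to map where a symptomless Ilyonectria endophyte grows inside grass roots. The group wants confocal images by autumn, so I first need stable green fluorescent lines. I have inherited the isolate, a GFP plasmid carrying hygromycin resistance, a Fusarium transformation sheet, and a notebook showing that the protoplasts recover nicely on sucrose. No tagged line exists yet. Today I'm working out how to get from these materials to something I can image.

Ordinarily I'd copy the sheet's sorbitol buffer or substitute the best recovery sugar, but either could leave me nothing to image. Regeneration doesn't tell me which sugar supports transformation. In Ilyonectria, mannitol can give tens of times more transformants, or the only ones, so I'll start there.

1. For 100 mL of STC buffer, I'll combine 20 g mannitol, 0.735 g CaCl₂·2H₂O, 5 mL of 1 M Tris-HCl (pH 8.0) and water to volume. I'll make 40% PEG4000 in it. Being near saturation, it needs warming and checking for crystals.
2. I'll digest 72-hour mycelium for 2–3 hours at 30 °C in 0.7 M NaCl with 20 mg/mL driselase and 10 mg/mL lysing enzyme. Younger cultures yield less, and I can't skip driselase.
3. I'll add 10 µg plasmid to 200 µL protoplasts at 2 × 10⁷/mL in STC, leave them on ice for 30 minutes, slowly add 1 mL PEG solution, and wait another 30 minutes.
4. They'll recover overnight at 20 °C in TB3, containing 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre. I'll embed them in TB3 agar with 10 µg/mL hygromycin and subculture at 25 µg/mL.
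5. After six subcultures, I'll check PCR and fluorescence against wild type. Only confirmed lines go onto roots.

Support for mannitol is narrow and its mechanism unknown, so my first run will cross mannitol, sorbitol and sucrose at 200 g/L with 20%, 40% and 60% PEG in triplicate. Varying one factor while the other is wrong could make everything fail. Protoplasts, DNA and plating medium stay fixed, and transformant count decides. I'll also include sucrose at 1.10 M for an equimolar comparison.

Sucrose plates deserve a separate test, with percent regeneration calculated as 100 × (colonies with osmoticum − colonies without) / protoplasts plated, though better regrowth may not mean more tagged lines.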